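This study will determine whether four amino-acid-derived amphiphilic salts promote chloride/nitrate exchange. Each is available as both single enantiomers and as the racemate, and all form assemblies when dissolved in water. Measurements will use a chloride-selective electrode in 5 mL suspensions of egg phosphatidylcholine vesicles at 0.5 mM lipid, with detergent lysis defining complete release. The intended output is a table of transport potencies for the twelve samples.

The primary analysis will use stocks made at 5 mM in neat DMSO. No sample will be classified as inactive on aqueous data alone. Although water would dissolve these salts, self-associating compounds can show no significant efflux from plain water despite being active from DMSO.

1. Stocks will go directly into the stirred suspension without aqueous predilution. The required volume is (mol%/100) × lipid concentration × suspension volume / stock concentration. The initial 10 mol% dose takes 50 µL, giving roughly 1% DMSO.

2. Dose will be varied through volume alone, because stock strength can influence aggregation. DMSO blanks will cover every volume, and the onset of solvent-induced leakage will define the ceiling.

3. Weak or silent samples will be taken toward that ceiling before rejection, as half release may require more than 15 mol%.

4. Blank-subtracted efflux at 270 seconds will be fitted to the Hill equation, E = Emax × cⁿ / (Kⁿ + cⁿ), where c is dose, K is the midpoint and n is the Hill coefficient. Potency will be the dose at which E equals 50% of total chloride.

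5. Racemates will be assessed independently of their enantiomers, since a mixture may aggregate even in DMSO and underperform the better enantiomer. Signal loss in quantitative proton NMR at 5 mM, relative to an internal standard, will flag large aggregates.

6. Representative samples will also be delivered from plain water and from 95:5 water/ethanol, with assay, dose and vesicle batch unchanged. Differences remaining after subtraction of each solvent's blank will be reported as delivery dependence.

The last step is needed because support for the default is narrow and laboratories' findings are mixed. Some compounds are similarly potent from water/ethanol and DMSO in a pH-gradient assay, and the contrast with plain water in the electrode assay remains unexplained.

The final table will state stock solvent and concentration for every entry. Any aqueous formulation intended for later use will be tested in its own right.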